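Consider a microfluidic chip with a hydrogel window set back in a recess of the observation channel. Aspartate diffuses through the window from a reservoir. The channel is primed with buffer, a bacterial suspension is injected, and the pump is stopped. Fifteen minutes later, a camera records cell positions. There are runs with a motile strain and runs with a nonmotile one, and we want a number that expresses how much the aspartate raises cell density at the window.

Suppose injection leaves a stagnant, cell-free layer of width w against the gel, with density n₀ beyond it. Unbiased cells spread into this layer with diffusion coefficient D. For a wall that cells cannot penetrate, the diffusion equation gives

n(0,t)/n₀ = erfc[w/√(4Dt)].

Take w = 50 µm for illustration and t = 900 s. Swimmers, with D of a few hundred µm²/s, reach almost bulk density without sensing anything. Non-swimmers, with D near 0.2 µm²/s, reach about a hundredth of it, leaving a gap followed by a plateau. Their ratio suggests enormous attraction where none exists.

The loading effect cancels only if the reference moves equally fast. Hence use

E(x) = [test(x)/test plateau] / [control(x)/control plateau],

where the control is the motile strain facing buffer, or a swimming receptor mutant facing aspartate. Match imaging times and measure x from the gel face in bins of 10 µm or less.

The stagnant layer is an untested assumption, and flow sweeping the window could remove it. Check whether cell-sized beads leave an immediate gap without aspartate.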